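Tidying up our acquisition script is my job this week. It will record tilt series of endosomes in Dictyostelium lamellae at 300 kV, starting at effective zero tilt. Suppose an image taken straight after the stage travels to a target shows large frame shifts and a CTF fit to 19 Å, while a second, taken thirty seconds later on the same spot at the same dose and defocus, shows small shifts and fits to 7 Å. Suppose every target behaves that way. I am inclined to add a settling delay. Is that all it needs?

A short CTF fit on a lamella makes me think of thickness. In untilted images of these cells, thick areas fit less far than thin ones, and extra dose lifts the confidence score without appreciably extending the fit. That matters when an area gives a poor fit even in a steady, properly processed image.

Here, though, the very same spot reaches 7 Å half a minute later. The beam crosses the same material both times. Whatever that material contributes through scattering, defocus spread, contamination or imperfect vitrification, it allows a 7 Å fit, so it cannot be what stops the first image at 19 Å. What differs is the movement, which shows directly in the frame shifts. A stage that is still creeping blurs fine detail and wipes out the outer Thon rings, and frame alignment cannot undo blur within a frame. This is ordinary drift, and waiting is the ordinary cure.

So the script will run as follows.

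1. Move to the target and tilt to compensate for the lamella pretilt, so that the first image is effectively untilted.
2. Wait thirty seconds, since that is long enough for this stage to settle after travelling.
3. Autofocus and track on the neighbouring area, as it does now.
4. Collect dose-symmetrically over ±60° from the pretilt in 3° steps, at about 3.2 e⁻/Å² per image. That gives 41 images and roughly 130 e⁻/Å² altogether.
5. Motion-correct the frames, fit the CTF with CTFFIND4, and write the defocus, score and resolution to the usual log.
6. Pass the series on for patch tracking and reconstruction.

For forty targets, the pause adds twenty minutes to the session, which I can easily afford. I will put the thirty-second delay after each move to a new target and collect the target list as planned.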